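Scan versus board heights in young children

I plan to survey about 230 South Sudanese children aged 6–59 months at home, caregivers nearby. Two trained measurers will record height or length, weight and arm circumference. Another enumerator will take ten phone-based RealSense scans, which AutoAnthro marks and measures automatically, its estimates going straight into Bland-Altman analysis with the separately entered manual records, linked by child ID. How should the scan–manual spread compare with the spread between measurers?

The obvious expectation is that scan–manual differences will be somewhat wider than differences between measurers, with the excess reflecting the scanner's imprecision. Trained measurers using a board usually agree within roughly a centimetre, while the software has to reconstruct a moving child from depth images.

That reading assumes each pair of values belongs to the same child. Here, a mistyped ID could join one child's scan to another's manual record, and automatic marking could put a head or limb marker on a nearby caregiver. A few such errors in 230 children might sound harmless, but Bland-Altman limits depend on the standard deviation, which is very sensitive to large errors.

Heights across this age range have a standard deviation of roughly 12 cm, so randomly mismatched children differ with a standard deviation of about 17 cm. Suppose correctly paired values give limits of ±2 cm. Just five mismatches would widen those to roughly ±5 cm, and a single 40 cm marker error would do about the same. The comparison between measurers largely escapes both problems, since it involves neither markers nor linkage to the scans.

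Your plan has no step to catch either error. Use barcoded IDs, cross-check age, sex and timestamps, and keep caregivers out of frame where possible. Have someone blind to the manual values review marker placement under rules set in advance. Report results before and after review, along with the failure rate. Correct verified linkage errors, but count misplaced markers as real failures of the automated system, and don't discard pairs merely because they disagree.

As planned, expect the scan–manual spread to be wider, possibly several times wider, with a few extreme points capable of driving much of the gap. You can attribute that excess to measurement imprecision only after checking the links and markers.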